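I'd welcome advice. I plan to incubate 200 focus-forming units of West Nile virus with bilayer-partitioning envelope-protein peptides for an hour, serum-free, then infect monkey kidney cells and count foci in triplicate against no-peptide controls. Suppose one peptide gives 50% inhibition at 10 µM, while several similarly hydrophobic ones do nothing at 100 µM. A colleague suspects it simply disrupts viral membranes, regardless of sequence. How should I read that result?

My first thought is that your colleague's mechanism is physically reasonable. At 10 µM, peptide vastly outnumbers virions, and there is no serum to soak it up. But if stickiness alone were enough, the similarly hydrophobic peptides should inhibit too, and they do nothing at ten times the concentration. For generic partitioning to explain that, they would all need to be over tenfold less available, perhaps through aggregation. That could happen to one, but seems unlikely for several, provided their solutions stay clear.

I then wonder about a narrower version of the objection. Equal hydrophobicity doesn't mean equal charge or amphipathicity, so this particular sequence could damage membranes when the others cannot. That remains possible, but it would itself be sequence-dependent activity. A scrambled version, an unrelated enveloped virus and an RNase protection assay for virion integrity would help distinguish it from interference with the envelope protein.

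I also ask whether the peptide harms the cells. Halving the foci that way would probably take noticeable injury, so intact monolayers and normal viability in peptide-only wells would put that aside.

I would read the result as real, sequence-dependent inhibition of West Nile virus infectivity, with half-maximal activity around 10 µM. Your inactive peptides are good evidence against disruption regardless of sequence. I would take the peptide forward, while holding off on claims that it binds the envelope protein, blocks fusion or acts only on this virus.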